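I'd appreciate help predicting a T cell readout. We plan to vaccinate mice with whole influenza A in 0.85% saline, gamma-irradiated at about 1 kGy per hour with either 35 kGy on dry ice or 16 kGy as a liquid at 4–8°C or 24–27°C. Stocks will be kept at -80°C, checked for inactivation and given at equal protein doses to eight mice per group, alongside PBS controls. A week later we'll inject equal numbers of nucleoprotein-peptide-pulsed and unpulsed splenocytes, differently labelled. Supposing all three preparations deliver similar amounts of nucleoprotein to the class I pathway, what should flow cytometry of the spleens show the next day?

Let's imagine we get a misleading result and trace it backwards. Could radiation damage have prevented priming even though protein doses matched? Liquid irradiation does expose proteins to more radicals, but we have stipulated similar nucleoprotein delivery to class I. We would need a large separate loss of innate stimulation, and all three preparations still contain whole virions and their RNA, so that is unlikely.

Could the assay hide differences? If killing approaches completion overnight, unequal responses can look identical. That limits fine ranking, but it would not create killing where none exists. Provided the peptide matches the mice's MHC and the targets are washed, a week is a suitable time to detect effectors, and the PBS mice correct for unequal labelling or recovery.

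We should therefore see two roughly equal labelled peaks in PBS mice, and a clearly depleted peptide-pulsed peak in all three vaccine groups, to a broadly similar extent. The unpulsed peak should persist. We calculate percentage specific killing as 100 × (1 − R/R₀), where R is the pulsed-to-unpulsed ratio in a vaccinated mouse and R₀ is the mean PBS ratio. The absolute percentage will depend on dose and route, but we expect no substantial effect of irradiation temperature.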